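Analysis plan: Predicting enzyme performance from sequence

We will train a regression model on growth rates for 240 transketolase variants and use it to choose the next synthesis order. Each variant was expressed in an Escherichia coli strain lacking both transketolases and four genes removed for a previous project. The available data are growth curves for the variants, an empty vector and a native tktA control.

Training will wait until we know that the rates reflect the enzymes. An inherited growth defect could flatten all adequate variants, including tktA, to one value, leaving the model to learn noise.

We will grow the wild-type ancestor beside both controls in the assay medium, fit exponential slopes of ln(OD) against time, and compute µ(tktA rescue)/µ(ancestor). Some loss from plasmid burden is expected. If rescue falls far short and diverse variants share its rate, we will delete only the transketolases in a healthy parent, recheck recovery, and remeasure every variant. Rescaling cannot recover differences that the host concealed.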